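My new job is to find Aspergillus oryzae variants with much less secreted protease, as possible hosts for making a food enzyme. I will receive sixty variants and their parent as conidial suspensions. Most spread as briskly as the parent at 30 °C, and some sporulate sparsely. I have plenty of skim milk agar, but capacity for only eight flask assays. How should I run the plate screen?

A hit here is an absence, so I need to think about what else could produce one. The readout lies just ahead of a boundary that is itself advancing. If that boundary keeps pace, a full-strength response and no response look alike.

For me, that means mycelium growing over digested milk. Ordinary secretors could pass as deficient, especially the fastest ones, and use up my eight flasks. Even the parent might show no margin, leaving me nothing to compare against. I could score while colonies are tiny, but with so little enzyme released, everything might look negative then too.

I need to stop the edge and let digestion run on. The useful fact about A. oryzae is that 4 °C does this: the colony stalls, and its secreted protease slowly clears the agar beyond it.

So I'll spot about 1,000 conidia on replicate plates of equal depth, without nitrate, including the parent in each batch. They get three days at 30 °C, a line around each colony, and seven days at 4 °C in bags. On day 10 I'll record both colony and clearing diameters. Provided that the parent shows a distinct halo, I'll send the seven variants with the greatest reductions to flasks alongside it.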